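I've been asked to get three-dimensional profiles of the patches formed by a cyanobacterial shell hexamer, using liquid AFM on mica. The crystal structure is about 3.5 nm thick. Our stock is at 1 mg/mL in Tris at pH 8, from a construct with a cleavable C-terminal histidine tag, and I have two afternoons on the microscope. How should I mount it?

Whatever holds the sample still will also exert force on it, and shape is the very thing I'm after. A loosely joined layer gains contact with a sticky plane by lying flat, and may be too soft to resist.

These hexamers associate weakly, so any error should be toward too little relief. My instinct would be to cut off the tag for cleanliness, but then the protein might not adsorb. I'd compensate with magnesium and a heavier load, and could get flat sheets, probably pulled level by the mica. The profiles I was asked for would be lost.

I'll therefore leave the tag and linker on as a flexible, positively charged anchor. Binding improves markedly below pH 7, so I'll exchange into MES at pH 6.5, with no divalent cations, and apply 50–100 ng. I'll allow up to an hour for separate islands to form. If the mica stays empty, pH 6.0 comes next.

Then I'll section patches in single scans, since they remodel too quickly for averaging over minutes. If the tether is working, the layer should stand roughly a nanometre taller than the protein's own thickness.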